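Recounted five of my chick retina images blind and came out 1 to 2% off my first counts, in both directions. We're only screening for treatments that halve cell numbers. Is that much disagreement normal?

Yes, that's normal, and 1 to 2% is very good agreement for manual counting. A few borderline cells, such as faint, overlapping or edge-touching ones, will get called differently on any second pass. Because the differences go both ways, there's also no sign that your criteria have drifted.

You're looking for a 50% drop, so this error is far too small to matter. Variation between embryos and between retinal regions will almost certainly be larger, and that is what determines how many samples you need. Keep your first counts and carry on with the screen, counting blind as you did here. There's no need to recount the rest.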